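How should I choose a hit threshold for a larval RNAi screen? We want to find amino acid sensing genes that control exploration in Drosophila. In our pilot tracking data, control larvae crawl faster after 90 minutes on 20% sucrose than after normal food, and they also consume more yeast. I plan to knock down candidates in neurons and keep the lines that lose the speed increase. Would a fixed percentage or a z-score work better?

Before choosing either, find out what the speed increase measures. At about 0.58 M, your sucrose pulls water out of larvae while depriving them of protein. Expect them to drink around twice as much as usual. With any threshold, you could collect thirst genes and discard real amino acid sensors. The extra yeast eating is no safeguard, since feeding and crawling can answer to different needs.

The deciding check is to return water alone. Treat your control genotype as usual, give half of the larvae 15 minutes on plain water, and leave the rest on sucrose. Track both against fed animals. Use the same quick rinse throughout, because larvae waiting in a water drop may recover before you film them. Speed should come back to roughly the fed value although no protein has been eaten. Only the difference that survives is a reasonable candidate for a nutritional effect, and it may be too small to screen.

Next, add a group starved on wet paper for the same period, and measure water and yeast consumption in all groups. Both kinds of deprivation should raise speed and yeast intake, while only sucrose should raise drinking. Also offer yeast to larvae kept on complete food plus 20% sucrose. Ordinary intake there links the appetite to absent protein. Sucralose at matched osmolarity can add support for an osmotic effect on speed, but it starves the animals too.

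I would then screen on yeast intake, comparing each line's deprived and fed values and setting the cutoff from the variation among control replicates. For any hit that also alters crawling, run the water rescue in that line before assigning it a role in protein seeking. Rescue is indirect evidence of dehydration and leaves room for some contribution from hunger or sugar. Avoid stretching the treatment to enlarge the signal, as deaths begin after about five hours.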